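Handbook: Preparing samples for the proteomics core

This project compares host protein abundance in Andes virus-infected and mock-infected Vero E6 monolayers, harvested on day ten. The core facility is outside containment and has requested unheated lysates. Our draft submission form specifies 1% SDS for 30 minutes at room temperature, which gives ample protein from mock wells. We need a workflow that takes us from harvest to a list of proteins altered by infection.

Settle inactivation before booking instrument time. Hantavirus-infected cells can stay infectious in unheated 1% SDS, despite its denaturing power.

1. Pilot 0.5% NP-40 for 30 minutes. Although milder, it is likelier to leave no detectable virus. The evidence is limited, so test it here.
2. Treat replicate infected wells with the complete buffer, using the most cells and least liquid planned. Free virus is a misleadingly easy target.
3. Dilute and ultrafilter twice at 100 kDa to remove detergent. Process saline-treated infected cells alongside to show that virus is recoverable.
4. Spike a little virus into processed mock lysate, because retained micelles could suppress growth.
5. Culture the retained fractions on fresh cells for at least 7–9 days, preferably passaging further. Test supernatants by immunostained plaque assay, since infection causes little visible damage.
6. Require working controls, no positive treated replicate and biosafety approval before shipping.
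7. Harvest both groups in the approved buffer, so extraction differences cannot masquerade as infection effects. Arrange detergent cleanup with the core, because NP-40 interferes with mass spectrometry, then compare normalized abundances.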